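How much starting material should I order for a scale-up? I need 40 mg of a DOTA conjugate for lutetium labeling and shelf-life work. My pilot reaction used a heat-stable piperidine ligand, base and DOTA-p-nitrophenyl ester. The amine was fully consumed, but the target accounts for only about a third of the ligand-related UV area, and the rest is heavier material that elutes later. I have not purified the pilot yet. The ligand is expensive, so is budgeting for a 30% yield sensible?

Don't budget from that trace yet, because it may undercount your product. Check whether the heavier species exceed the target by one, two or three times 121.02 Da. Such peaks are your conjugate with surplus p-nitrophenyl groups on the DOTA, and warming removes them. If they match, stir the unquenched pilot at 70 °C for roughly 3 hours, confirm their conversion by LC-MS, and then purify. Base your order on that isolated yield. UV areas alone cannot predict the gain accurately, since the extra groups also absorb.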